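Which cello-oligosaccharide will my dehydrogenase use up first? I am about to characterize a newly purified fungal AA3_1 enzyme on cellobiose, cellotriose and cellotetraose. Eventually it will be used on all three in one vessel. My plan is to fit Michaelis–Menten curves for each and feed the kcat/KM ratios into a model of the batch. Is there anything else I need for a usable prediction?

You need to test those ratios in a mixed reaction. The AA3_1 enzyme TmXdhA has nearly equal constants for your three sugars and converts them at similar speeds individually, but it oxidizes cellotetraose fastest when they are together. This extra preference for length is established only for that enzyme, on linear chains of two to four residues, so find out whether yours shares it.

1. Combine cellobiose and cellotetraose at equal concentrations, using the buffer, temperature and electron acceptor intended for the batch. Run triplicates so that you can estimate the error.

2. Include a mixture without dehydrogenase to reveal background changes. Also react cellotetraose alone and look for shorter chains. Hydrolysis would remove the long sugar and create short ones, imitating a preference.

3. Stop near half conversion. Do not let it finish, since two exhausted sugars tell you nothing about their order.

4. Quantify both sugars and both acids using calibrated hydrophilic interaction chromatography with evaporative light scattering detection. MS peak ratios are faster but overstate the amount converted.

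5. For each sugar, calculate f = 1 − remaining/initial. The selectivity is ln(1−f_long)/ln(1−f_short).

6. Compare this with kcat/KM for cellotetraose divided by kcat/KM for cellobiose, carrying the uncertainty on both quantities. The comparison can expose a mismatch, but it cannot tell you what causes one.

If the values agree and the errors are narrow, use the constants for that pair under those conditions. If the errors are wide, improve the measurements before choosing.

If they differ beyond both errors and hydrolysis is absent, run all three sugars together at 5 mM each, alongside each alone, in triplicate. Give the three-sugar reaction three times the enzyme dose. Follow every sugar and acid at 1, 3, 7 and 24 hours, and build your batch model from the partly converted mixture samples.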